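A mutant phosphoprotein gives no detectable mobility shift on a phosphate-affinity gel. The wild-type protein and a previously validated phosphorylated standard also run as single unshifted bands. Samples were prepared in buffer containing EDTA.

The EDTA is the likeliest cause. It strips the manganese or zinc that Phos-tag needs to bind phosphate, so phosphorylated proteins are no longer retarded. Because the validated standard also failed to shift, this gel says nothing yet about the mutant.

Prepare the samples again without EDTA or EGTA, checking the inhibitor cocktails and loading buffer too, and avoid phosphate buffers. Existing samples can be rescued by TCA or methanol/chloroform precipitation and redissolving in clean sample buffer. For a quicker attempt, add MnCl2 or ZnCl2, whichever matches the gel, to about 1 mM above the EDTA concentration. Leave out ordinary prestained markers, which can distort neighbouring lanes.

The quickest test is to run the standard in EDTA-free buffer and in the original buffer, a few lanes apart. If only the clean one shifts, you have the explanation. If neither does, suspect omitted metal or old reagents, and cast a fresh gel with 50 µM Phos-tag and 100 µM fresh MnCl2, using about 8% acrylamide for a mid-sized protein and EDTA-free running buffer. If that also fails, try a new aliquot of standard, or alpha-casein with and without phosphatase, in case the standard has lost its phosphate.

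Once the standard shifts, compare wild type and mutant, each with and without lambda phosphatase. Keep phosphatase inhibitors in the untreated samples, especially as removing EDTA frees metal-dependent phosphatases to act. If wild type still runs as one band, try 25 and 100 µM Phos-tag or the neutral zinc Bis-Tris system, which often resolves better. Some phosphorylated forms barely separate, so a phosphospecific antibody or mass spectrometry is the fallback.

If you are blotting, EDTA is still needed after the run. Soak the gel twice for ten minutes in transfer buffer with 10 mM EDTA, then once without, because the shifted forms otherwise transfer poorly and can appear to be missing.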